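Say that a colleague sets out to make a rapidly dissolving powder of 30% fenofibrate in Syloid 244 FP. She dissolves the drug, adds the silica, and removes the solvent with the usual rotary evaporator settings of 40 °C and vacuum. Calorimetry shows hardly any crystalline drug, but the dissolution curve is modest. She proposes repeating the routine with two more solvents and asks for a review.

She should change the evaporation first, because it affects initial release more than the solvent does. Her settings typically cost this formulation around 25 percentage points of release compared with boiling at atmospheric pressure, and a nearly amorphous result does not guarantee fast dissolution. She should remake the powder from ethyl acetate, rotating at 50 rpm and 77 °C with the system vented until no liquid remains visible. Vacuum comes only after that, at below 10 mbar for 30 minutes. She should then repeat the dissolution test on the new batch.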